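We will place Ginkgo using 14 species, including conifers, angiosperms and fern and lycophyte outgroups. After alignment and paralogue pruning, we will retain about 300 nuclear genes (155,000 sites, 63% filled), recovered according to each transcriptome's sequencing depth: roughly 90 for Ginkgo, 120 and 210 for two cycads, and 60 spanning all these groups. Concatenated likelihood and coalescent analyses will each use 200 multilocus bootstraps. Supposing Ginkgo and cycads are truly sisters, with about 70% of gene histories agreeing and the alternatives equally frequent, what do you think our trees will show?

Let's follow the sequences through each step and ask what else it does to them. Recovery by sequencing depth leaves holes and favours highly expressed genes. Our effective sample for placing Ginkgo is therefore nearer 60–90 genes than 300. That would mislead us if recovery favoured a particular gene history, but depth gives little reason for that. Genes lacking Ginkgo mostly stay silent on its position.

Alignment and paralogue pruning can also leave misaligned stretches or hidden duplicates, and bootstrapping sites adds noise to individual gene trees, which average only about 500 sites. Could those errors overturn the signal? Among the 60 spanning genes, we expect about 42 histories joining Ginkgo with cycads and nine for each alternative. Errors would have to move about 17 genes directly from the true grouping to one rival just to tie. Scattered mistakes will narrow that margin, but are unlikely to erase it.

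Finally, concatenation forces discordant genes onto one tree. However, 70% agreement implies an internal branch of about 0.8 coalescent units, well clear of the very short branches where discordance itself favours a wrong tree. We also have roughly 30,000 aligned sites in the spanning genes alone.

So we should see Ginkgo sister to the two cycads in both analyses. As a rough estimate, concatenated support will be 95–100%, with coalescent support also high, though perhaps somewhat lower. Rerunning on the 60 spanning genes should give the same placement.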